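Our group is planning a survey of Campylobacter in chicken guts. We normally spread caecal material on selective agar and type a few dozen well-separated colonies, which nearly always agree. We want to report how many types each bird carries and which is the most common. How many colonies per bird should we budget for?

No colony count will settle this, so budget for deep porA amplicon sequencing. Well-separated colonies can misrepresent both the bird and the plate. Abundant types often grow without being picked, and unanimous picks may belong to a minority type.

Divide each mixed sample between the freezer and a plate. Take any isolates you need, then sweep up all growth, confluent areas included. Extract DNA from the sweep and, by bead beating, from the frozen portion. Starting with tenfold dilutions, run triplicate high-fidelity PCRs of the short variable region, with blanks and a known mixture.

After sequencing, call exact variants without imposing a fixed length. Drop chimeras, variants containing stop codons and those totalling ten reads or fewer. Once rarefaction curves level off, subsample to a common depth.

Compare direct proportions pᵢ with sweep proportions qᵢ using Bray–Curtis dissimilarity, 1 − Σ min(pᵢ, qᵢ). Rank types by direct reads, allowing for possible PCR bias, and use sweeps to show what grows.

The evidence is narrow, so check your own picks. A tiny (1 − p)^n for a type at frequency p missed by n picks signals systematic disagreement.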